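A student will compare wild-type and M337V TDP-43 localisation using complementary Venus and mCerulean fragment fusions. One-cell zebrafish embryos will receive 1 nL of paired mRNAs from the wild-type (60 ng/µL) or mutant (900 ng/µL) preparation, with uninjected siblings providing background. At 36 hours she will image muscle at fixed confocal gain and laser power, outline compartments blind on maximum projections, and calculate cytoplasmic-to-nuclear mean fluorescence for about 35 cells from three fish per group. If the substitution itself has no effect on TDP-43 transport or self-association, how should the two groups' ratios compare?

Let's convert the injections into doses. One nanolitre delivers 60 pg of wild-type mRNA or 900 pg of mutant mRNA, a fifteenfold difference. Protein levels needn't scale exactly, but nothing here suggests that the mutant preparation translates fifteen times less well.

We might hope that a cytoplasmic-to-nuclear ratio cancels this out. It does for a passive, intact fluorescent tracer, whose brightness is proportional to its amount and whose distribution is independent of concentration. This reporter has neither property assured. TDP-43 stays nuclear partly by binding a finite supply of nuclear RNA, and excess protein tends to accumulate and condense in the cytoplasm. The split fluorophore also needs two molecules to meet, and then locks them together. At the low dose, the dilute cytoplasmic pool may barely complement, while at the high dose it can form stable fluorescent complexes. These can persist at 36 hours, after much of the mRNA has decayed. A small dose mismatch might be lost in injection variability, but fifteenfold is ample to matter.

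We also rely on the detector being linear for both groups. At fixed settings, making wild-type cytoplasm measurable may saturate mutant nuclei, capping the denominator and raising the ratio further. Settings that suit the mutant may instead leave wild-type cytoplasm near background. Uninjected siblings and blind outlining correct neither problem.

We should therefore expect the M337V group to show a higher cytoplasmic-to-nuclear ratio even if the substitution does nothing, mimicking mutant mislocalisation by an amount we can't predict from dose alone. She should dilute the mutant preparation to 60 ng/µL, confirm comparable protein levels by immunostaining or blotting, and keep nuclei below saturation. Injecting wild-type mRNA at 900 pg as well would show directly how much shift dose alone produces.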